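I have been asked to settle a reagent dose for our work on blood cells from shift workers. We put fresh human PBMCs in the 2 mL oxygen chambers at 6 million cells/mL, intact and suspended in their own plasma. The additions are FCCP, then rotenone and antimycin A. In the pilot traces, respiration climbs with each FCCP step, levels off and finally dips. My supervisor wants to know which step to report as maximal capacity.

Is there any reason not to take the highest rate? Picking the peak goes wrong in PBMCs when the reagent is digitonin. Titrated with succinate and ADP, it gives a two-phase response whose maximum lies at an excessive dose. Uncoupled capacity (E) then falls below ADP-stimulated capacity (P) in the full protocol, so that dose has to come from complete runs in which E and P agree and stay high.

Our cells are intact, though, and no detergent goes into the chamber. There is no permeabilization to tune, and no P to compare, because added ADP would not reach the mitochondria. FCCP crosses membranes by itself, and its peak is the measurement we want. The final dip is the familiar effect of excess uncoupler and shows that the titration went far enough.

I will therefore proceed as usual. For each sample, I will add FCCP in small steps, take the highest stable rate, subtract the rate remaining after rotenone and antimycin A, and report the result per million cells.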